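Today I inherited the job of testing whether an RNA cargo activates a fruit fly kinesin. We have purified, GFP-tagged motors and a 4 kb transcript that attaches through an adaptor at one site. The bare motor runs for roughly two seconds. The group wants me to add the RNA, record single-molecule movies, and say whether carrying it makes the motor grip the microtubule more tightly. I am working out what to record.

Longer runs alone will not prove a tighter grip. It is tempting to say that drag is negligible, so any change must be regulation. However, a bulky transcript slows diffusion, so a detached motor may rebind before escaping, and my camera would merge the two runs.

If p is the chance that cargo turns an escape into an unseen rebinding, then τ_cargo = τ_bare/(1 − p), assuming brief gaps and an unchanged intrinsic detachment rate. A p of one third would turn two seconds into three without any activation. I will plan for that, with movies, illumination, and microtubule lengths that capture the tail even if the mean doubles. The factor comes from thin evidence with DNA, so I must measure it here.

I need the RNA in a second color, because pooling with empty motors would dilute the effect. I will fit both groups with one minimum duration and bootstrap their ratio. I will also check that velocity is unchanged and that RNA alone does not stick. Shorter RNA or higher salt should shrink the ratio if rebinding is responsible.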